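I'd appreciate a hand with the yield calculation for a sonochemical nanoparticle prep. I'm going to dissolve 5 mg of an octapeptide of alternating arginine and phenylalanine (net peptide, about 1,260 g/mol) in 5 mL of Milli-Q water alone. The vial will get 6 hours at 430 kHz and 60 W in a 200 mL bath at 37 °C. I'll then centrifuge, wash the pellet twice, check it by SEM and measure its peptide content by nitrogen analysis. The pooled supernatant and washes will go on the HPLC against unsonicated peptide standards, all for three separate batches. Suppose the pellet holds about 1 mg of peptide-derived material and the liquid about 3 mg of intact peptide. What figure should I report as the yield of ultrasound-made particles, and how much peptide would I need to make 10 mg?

I picture the peptide as it dissolves at 1 mg/mL, roughly 0.8 mM. Could it assemble before the ultrasound starts? Alternating arginine and phenylalanine can form β-sheets, but each molecule carries about four positive charges, with no added salt to screen them. To distort the yield, spontaneous assemblies would have to hold a good fraction of a milligram, sediment and survive two washes. I would expect this dilute, charged peptide to stay mostly dissolved, with small reversible clusters washing away. An unsonicated vial held at 37 °C would document that, but I would not expect a meaningful correction.

During sonication, the molecule repeatedly meets bubble surfaces and hydroxyl radicals, which can hydroxylate and cross-link its aromatic rings. Some products assemble, while others stay soluble and no longer elute as the parent peptide. That plausibly explains the missing 1 mg, along with handling losses. It also means I cannot count all 2 mg of vanished peptide as particles. Measuring the pellet directly avoids that mistake, and nitrogen is a reasonable measure because added oxygen does not change it.

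Provided SEM confirms particles, I would report an isolated yield of about 20% on a peptide basis, from 1 mg out of 5 mg. I would list 60% recovered intact and 20% unaccounted for separately. The 50% yield on unrecovered peptide is only a secondary figure. Making 10 mg needs about 50 mg of net peptide, best run as ten identical 5 mL batches because cavitation changes with volume and geometry.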